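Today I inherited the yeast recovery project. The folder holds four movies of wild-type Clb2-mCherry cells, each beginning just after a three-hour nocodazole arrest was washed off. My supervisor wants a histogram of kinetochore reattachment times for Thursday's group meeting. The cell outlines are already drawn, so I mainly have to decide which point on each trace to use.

The usual choice would be the downturn in Clb2, but that dates APC/C activation, which can precede the last attachment. Removing the drug does not remove slippage. I should expect perhaps six in ten full degraders to start with Mad2 still localized, so my histogram could mostly describe slipping cells. Keeping only late cells, or those that divide, would not fix it.

For Thursday I will plot "onset of Clb2 degradation" and explain that attachment is unknown and slippage may dominate.

Then I need movies with Mad2-GFP as well, beginning in G1, with about eleven planes 0.3 µm apart. I will find each onset in smoothed, background-subtracted Clb2 averaged over mother and bud. Arrested cells and those losing less than half within 90 minutes get separate tallies. My Mad2 index will be the cell's maximum after deconvolution, maximum projection and Laplacian-of-Gaussian filtering. Anything above 1.1 times the top G1 value at onset counts as slippage, and I will try neighbouring cutoffs. Only the remainder belong in a satisfaction histogram, and even there I am inferring attachment from a proxy.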